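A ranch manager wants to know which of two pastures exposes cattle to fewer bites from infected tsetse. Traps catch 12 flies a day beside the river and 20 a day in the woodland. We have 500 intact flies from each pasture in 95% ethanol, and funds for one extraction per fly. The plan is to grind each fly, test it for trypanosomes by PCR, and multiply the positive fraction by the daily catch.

Each ground fly will include its abdomen, and therefore the remains of its recent meals. PCR cannot distinguish swallowed parasites from established ones.

Suppose a fly feeds every f days and a small fraction q of its meals contain trypanosomes. It takes q/f such meals per day. If each stays detectable for w days, the fraction positive from residue alone is roughly q × w / f.

Choosing the tissue sets w, which is reportedly up to eight days for abdomens but only one for heads. With f = 3 and an assumed q of 0.06, residue contributes up to 16% in abdomens and 2% in heads. Because q depends on the local hosts, the error need not cancel between pastures and could reverse their ranking. The abdomen should therefore be left out.

1. Score wing fray for age, then cut off each head with its proboscis using a fresh blade. Store the body.
2. Freeze the tube in liquid nitrogen, crush the head, purify on a column and elute in about 60 µL.
3. Run ITS1 PCR. Score T. vivax, T. congolense and T. brucei, which appears in heads far more often than salivary gland dissections suggest. The extract also serves for Sodalis.
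4. Check negatives with a tsetse PCR and sequence representative positives.
5. For each pasture and parasite, multiply the daily catch by the fraction of positive heads, carrying through the uncertainty in both.

The river has the lower exposure index if its positive fraction is less than 20/12, or about 1.7, times the woodland's.

This index remains a proxy. Heads can reflect yesterday's meal, miss infections confined to the midgut, and do not prove transmissibility. The clearance times are preliminary, so compare heads and abdomens from a subset to see how much tissue choice affects the ranking.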